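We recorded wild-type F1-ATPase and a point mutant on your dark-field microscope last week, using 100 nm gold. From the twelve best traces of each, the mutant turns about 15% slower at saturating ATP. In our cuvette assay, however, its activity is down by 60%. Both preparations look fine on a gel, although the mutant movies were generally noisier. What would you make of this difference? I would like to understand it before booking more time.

My best bet is that the mutant turns almost normally when active but spends more time inactive. Your best traces measure running speed, whereas the cuvette averages over every molecule. At 85% of the speed and 40% of the activity, the mutant would have about half the active fraction of wild type.

I would consider these causes, in order:

- The mutant may be more prone to MgADP inhibition. Assay both proteins with an ATP-regenerating system, compare initial and steady slopes, and add 0.1 to 0.3% LDAO, which relieves this inhibition in thermophilic F1. A shrinking gap would support the idea, although LDAO also relieves epsilon inhibition in E. coli F1.
- Some of the mutant may be dead or disassembled, which an SDS gel would miss. Run a native gel or sizing column, recheck the concentration, and assay the freshly isolated complex. Recovered activity would point to the preparation.
- The assay conditions may differ. Match temperature, buffer, ATP and free magnesium, and use the same labelled protein in both.

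The noisier movies could reflect pauses or a looser complex, but poor attachment or focus can look similar. Compare stuck particles in both sets. If those are also noisier in the mutant movies, suspect the chamber or imaging.

You can learn a lot from last week's data before booking. The tidiest orbits can be slower than the rest, so your twelve best may misrepresent either protein. Track every particle and compute the two-sided power spectrum of x + iy. Select rotors by one fixed threshold for excess power in the motor's direction, even without a visible ring, and take speed from the peak of forward minus reverse power. Compare the fraction of particles rotating and speed between pauses. On clean traces only, also compare time spent in pauses longer than a second, and total turns divided by total time. Angle tracking loses turns in noise, which would make your mutant look falsely slow. Treat the 15% as provisional until you have done this and compared it with the scatter between molecules.

If that and the LDAO test point to pausing, book a session to record five to ten minutes per molecule at a lower frame rate, with short fast bursts for speed. Alternate the proteins across at least three chambers each. If the complex is falling apart, make a fresh preparation first.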